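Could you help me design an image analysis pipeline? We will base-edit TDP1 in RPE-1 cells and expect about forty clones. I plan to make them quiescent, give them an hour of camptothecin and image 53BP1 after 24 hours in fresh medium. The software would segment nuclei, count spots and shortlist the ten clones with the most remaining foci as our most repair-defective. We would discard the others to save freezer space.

Give the pipeline a second input, neutral comet images from every clone, and discard nothing until both are scored. A spot-count filter can throw away the clone you most want. In quiescent RPE-1 cells, TDP1 H263A has only a small foci defect a day after camptothecin, whereas H493R is blocked. Yet H263A is the worse of the two in comets run at double the dose. Your edits could include similar alleles, and a γH2AX channel would probably miss them too, as its foci overlap those of 53BP1.

1. Plate all clones, wild type and a knockout control in the same format, and arrest them identically.

2. Choose one dose for both assays. Start with 25 µM camptothecin for one hour, and check that the software can still resolve individual foci.

3. Collect parallel samples for foci and comets without treatment, at washout and after 24 hours in drug-free medium.

4. Embed and lyse the comet samples. Run them at 0.5 V/cm for one hour in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, then stain and image.

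5. Have the pipeline report foci per nucleus and tail moment at each time, alongside that clone's untreated values. Do not let the foci result determine which comets get analysed.

6. Flag clones whose foci fall towards baseline while their tails remain elevated.

7. Check flagged clones by premature chromosome condensation, which works without cell division. Fuse recovered cells with mitotic HeLa cells at five to one in 50% polyethylene glycol, incubate with demecolcine for one hour at 37 °C, and count fragments on Giemsa-stained spreads.

For clones where the readouts match, automated foci counts will serve for further work under these conditions. Rank the flagged clones by their physical breaks, and let them compete for the ten places on that basis.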